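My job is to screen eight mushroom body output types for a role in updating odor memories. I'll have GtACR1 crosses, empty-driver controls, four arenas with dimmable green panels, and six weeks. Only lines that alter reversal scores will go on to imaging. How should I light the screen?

A screen discards whatever fails its test condition. Choosing the most forceful condition seems efficient, but it loses any candidate whose response peaks at a milder one, and rejects seldom get retested.

That can happen with these cells. Some output neurons give a silencing phenotype in faint light that disappears at maximum. The examples are few and unexplained, so I can't pick out the susceptible lines beforehand. A bright screen could leave them off the imaging list, while a uniformly dim one could miss neurons that need strong light.

No line gets rejected on a full-brightness null, then, however tight. Each driver gets its own series of 1, 5, 20 and 100 percent, delivered only during reversal, with empty-driver flies at every level. I'll measure irradiance in all four arenas, keep pulse timing fixed, check locomotion and correct for the many comparisons. A hit at any dose goes to imaging once it repeats in fresh flies.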